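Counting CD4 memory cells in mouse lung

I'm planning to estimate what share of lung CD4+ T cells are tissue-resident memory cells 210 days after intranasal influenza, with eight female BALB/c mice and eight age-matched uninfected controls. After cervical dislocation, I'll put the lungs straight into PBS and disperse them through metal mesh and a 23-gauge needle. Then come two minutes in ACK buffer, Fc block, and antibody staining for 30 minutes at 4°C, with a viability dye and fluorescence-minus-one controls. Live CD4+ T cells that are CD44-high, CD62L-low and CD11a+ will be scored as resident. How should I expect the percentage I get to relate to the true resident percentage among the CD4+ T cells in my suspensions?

Dispersing a lung releases cells from its blood vessels along with those in the tissue. The capillary bed holds many lymphocytes, and ACK removes red cells while sparing these. Once everything is in suspension, your antibodies stain both populations alike.

Could the gate separate them? It excludes most naive and central memory cells, but circulating effector memory cells are also CD44-high and CD62L-low, and essentially all T cells express CD11a. That overlap would matter little if vascular cells were rare. By day 210, however, the infiltrate has long since contracted, and vascular cells can make up much, often most, of the CD4+ population recovered from an unperfused lung.

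Expect your percentage to overestimate the true resident share, probably substantially, although this panel cannot tell you by how much. Subtracting the uninfected controls will not reliably correct it, because infection can also change the circulating memory pool and the total CD4+ denominator.

To separate the compartments, inject a fluorescent anti-CD45 antibody intravenously about three minutes before killing each mouse. Count memory-phenotype cells that escape this label, ideally also requiring CD69, and divide by all live CD4+ T cells to keep your intended denominator. Perfusion alone leaves many vascular lymphocytes behind. Protection from the label indicates location at harvest, so it remains a proxy for lasting residence, but a much closer one. Without it, report your population as effector-memory-phenotype CD4+ T cells.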